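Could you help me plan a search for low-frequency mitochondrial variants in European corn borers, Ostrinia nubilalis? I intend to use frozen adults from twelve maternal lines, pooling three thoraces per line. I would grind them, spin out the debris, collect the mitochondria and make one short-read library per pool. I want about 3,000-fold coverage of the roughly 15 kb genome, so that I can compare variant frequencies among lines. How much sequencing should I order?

Your order depends mostly on which pellet goes into the library. After a thorax homogenate from this moth is cleared at 1,000 × g, the material that comes down at 6,000 × g is rich in nuclear DNA. Taking it for the mitochondria would leave you far short of your depth. The pellet you want comes from spinning the remaining liquid at 13,000 × g, and its mitochondrial-to-nuclear ratio is hundreds of times higher.

Frozen adults work well. Prepare each pool as follows, with every spin lasting 10 minutes at 4 °C.

1. Homogenize the three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Set a little aside.
2. Clear the debris at 1,000 × g.
3. Transfer the supernatant and spin it at 6,000 × g.
4. Move that supernatant to a fresh tube and spin it at 13,000 × g.
5. Extract DNA from this last pellet and from the reserved homogenate.
6. Run qPCR on both for a mitochondrial gene and a single-copy nuclear gene. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), and then the enrichment, E = 2^(ΔCt of pellet − ΔCt of homogenate).

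If p is the mitochondrial read fraction without enrichment, your library should give about Ep/(1 − p + Ep), or somewhat less. You can get p from existing or shallow shotgun reads of thorax DNA. Expect it to be under one percent, rising to about a quarter after enrichment.

Covering 15 kb at 3,000-fold takes 45 Mb of mitochondrial sequence. At a quarter of reads, that means 180 Mb per pool, whereas unenriched DNA would need more than 4.5 Gb. Build all twelve libraries from the 13,000 × g pellets, and order about 300 Mb each to leave room for trimming and duplicates.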